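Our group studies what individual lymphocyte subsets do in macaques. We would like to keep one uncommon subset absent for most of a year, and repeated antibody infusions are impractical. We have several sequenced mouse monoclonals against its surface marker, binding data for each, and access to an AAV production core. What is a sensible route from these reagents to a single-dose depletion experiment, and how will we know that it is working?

The biggest decision is how much to alter the antibody, and I would change only its constant regions. You may be advised to graft the frameworks or suppress immunity, since macaques often eliminate vectored HIV antibodies through anti-drug antibodies (ADA). That record reflects molecules with extreme somatic mutation, itself a correlate of ADA. Ordinary mouse variable domains can remain effective for months, so test them before risking lost affinity or drug effects on your cells.

1. Among your good binders, favor the one nearest its own germline.
2. Attach its unmodified variable domains to rhesus constant regions. Choose IgG1 with LS substitutions for longer half-life, and tag the heavy-chain C terminus.
3. Assemble a cassette containing the CMV enhancer/chicken beta-actin promoter, both chains linked by furin-P2A, and three miR-142 target sites in the 3′ untranslated region.
4. Find which combination of native and codon-optimized chains expresses best, and recheck its binding.
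5. Screen for a small group of uninfected, AAV9-seronegative macaques in which the antibody recognizes all target allotypes.
6. Distribute 3 × 10^12 genome copies/kg of AAV9 among six intramuscular sites, giving no immunosuppressants.
7. Sample regularly for antibody concentration, ADA and cell counts. Include a tag stain to detect masked cells, and examine other lineages bearing the marker.

As a rough guide, success means near-total loss from blood within a couple of weeks and about a tenfold reduction in nodes and gut. A few µg/mL of antibody may suffice. ADA may rise briefly when expression peaks. Escalate to grafting or drugs when it is accompanied by plunging antibody and rebounding cells.

Treat these expectations as tentative. They rest on one antibody against a scarce target, with SIV infection a possible contributor. Nobody has isolated which design feature protects expression, so keep them all and let your pilot establish how long depletion lasts.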